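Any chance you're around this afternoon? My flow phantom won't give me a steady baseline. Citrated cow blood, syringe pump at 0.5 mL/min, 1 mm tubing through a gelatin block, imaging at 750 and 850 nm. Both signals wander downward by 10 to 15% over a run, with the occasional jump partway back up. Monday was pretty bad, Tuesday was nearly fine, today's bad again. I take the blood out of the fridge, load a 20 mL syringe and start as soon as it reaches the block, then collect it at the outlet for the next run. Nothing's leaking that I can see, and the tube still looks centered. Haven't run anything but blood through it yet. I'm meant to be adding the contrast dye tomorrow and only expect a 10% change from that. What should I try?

My best bet is small bubbles forming as the cold blood warms. They collect on the tube wall, block light and sound, then break away, which would explain the jumps. Recycling adds air, and different warming times could explain Tuesday. Oxygenation alone would push 750 and 850 nm in opposite directions.

Try these in order this afternoon.

1. Warm the blood to about 37 °C in a loosely capped container, let it return to room temperature, then mix gently and load without foam. Let the block reach room temperature too, since a cooling sample gives less signal. Purge the line, add a bubble trap if you have one, and flow for five minutes before recording.
2. If it still sags, tap the tube or flush briefly. A sudden recovery suggests bubbles or deposits, and bubbles show as bright spots if you have ultrasound. If you see strands or clumps, pass the blood through a 100 µm strainer and replace the tubing.
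3. Next, remix only the syringe and wait for that blood to reach the block. Recovery points to cell settling, although cow blood settles slowly. Use smaller loads, rotate the syringe between readings and shorten the line. Hematocrits from early and late outlet samples will confirm it.
4. Run room temperature diluted India ink for a full run, ideally in a spare tube because it stains. If that drifts too, check laser energy and acoustic coupling. Give the laser 30 minutes to warm up and normalize to pulse energy if possible.

I'd add the dye once two consecutive runs stay within about 2%. Split one batch of blood into dyed and control portions, adding the same volume of solvent to the control, and alternate control, dye, control at least three times. Don't return dyed blood to your stock. If the baseline still wanders tomorrow, take short stopped-flow readings of freshly mixed aliquots in the same order, so drift has little time to build.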